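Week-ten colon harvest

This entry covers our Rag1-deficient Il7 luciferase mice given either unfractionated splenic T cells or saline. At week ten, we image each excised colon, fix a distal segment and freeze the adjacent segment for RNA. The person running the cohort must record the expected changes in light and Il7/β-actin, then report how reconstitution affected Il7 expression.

Both signals come mainly from epithelium, which overgrows when IL-7 goes unconsumed. Transferred T cells remove the surplus, reversing the overgrowth and apparently releasing Il7 from receptor-dependent repression.

1. Predict clearly less light but modestly higher Il7/β-actin. Losing epithelium dims the image, whereas qPCR loses target and reference together and mainly reflects expression per cell.
2. Measure producers per crypt, crypt height and the Ki67-positive fraction, because brightness alone cannot distinguish fewer cells from quieter ones.
3. Divide the fold change in light by the fold change in producer number. This estimates activity per cell and should agree in direction with qPCR.
4. Score colitis and record antibiotic exposure. Leukocyte RNA can mask the rise, and antibiotics leave less hyperplasia to reverse.
5. Include Rag-deficient hosts lacking the IL-7 receptor when testing feedback. Their Il7 mRNA should start high and stay level.
6. Report each readout separately, and verify the pattern in our colony, since other groups' results are mixed. Claims about transcription require nascent RNA from sorted producers.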